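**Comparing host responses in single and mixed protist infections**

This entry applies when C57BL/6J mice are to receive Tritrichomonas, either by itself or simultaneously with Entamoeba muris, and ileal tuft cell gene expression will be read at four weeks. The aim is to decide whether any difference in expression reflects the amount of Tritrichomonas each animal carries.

The customary check is fecal qPCR, but it misses the drop in cecal Tritrichomonas during co-infection. That drop probably accounts for most of the weaker tuft response.

1. Collect cecal contents and distal ileum from each mouse, so that measurements are paired.
2. Quantify cecal Tritrichomonas 18S copies, because tuft transcripts track these.
3. Skip the substitutes. Cecal succinate follows burden weakly, and ileal qPCR often fails in naturally colonized mice.
4. Plot expression against cecal copies, accounting for group and sex, to compare like burdens.

Judge whether colonization is equal from the cecum.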